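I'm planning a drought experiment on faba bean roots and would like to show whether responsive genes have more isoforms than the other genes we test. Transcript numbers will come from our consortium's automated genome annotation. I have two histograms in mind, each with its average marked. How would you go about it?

Tally distinct transcripts per gene across the consortium's whole, unfiltered GTF before making either histogram. Ensembl's salmon annotation (Ssal_v3.1, release 112) stops at ten, which is a reason to check yours, although beans may be unaffected.

An abrupt end or a pile-up at the maximum should send you to the pipeline documentation to look for a limit. With a ceiling, your averages would treat minimum values as exact, so label the top bin "this many or more" and report each group's share there. With a smoothly thinning tail, keep all genes and plot as planned.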